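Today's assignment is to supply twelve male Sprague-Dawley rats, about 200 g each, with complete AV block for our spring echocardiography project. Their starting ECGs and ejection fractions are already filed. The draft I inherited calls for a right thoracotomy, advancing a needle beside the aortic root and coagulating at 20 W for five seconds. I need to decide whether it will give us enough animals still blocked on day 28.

Day-28 block comes from a nodal scar in a rat that survives surgery, and surface heating can make that scar. The draft's needle would bond to the muscle and tear it as I withdrew; I could lose about half to bleeding. Instead I'll lay a rounded, polished 0.8 mm tip on the myocardium between fat pad and aorta, sparing the vessel. Going up to 2 mm would usually mean fatal aortic contact. Experience elsewhere is inconsistent, so I'll check survival and persistent block in a few rats before booking the rest.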